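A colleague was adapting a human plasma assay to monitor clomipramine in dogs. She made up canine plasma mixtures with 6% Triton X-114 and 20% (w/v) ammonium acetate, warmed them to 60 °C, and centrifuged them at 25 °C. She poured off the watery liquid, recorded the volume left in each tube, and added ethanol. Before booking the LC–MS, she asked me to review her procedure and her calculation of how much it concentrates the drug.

My review questioned what was left after pouring. At 20–30% ammonium acetate, the surfactant can settle between two aqueous layers. Pouring removes the upper one and leaves the lower one beneath the extract. Her recorded volumes may therefore include salt solution, which would dilute the drug and carry salt into the instrument. Agreement between replicates would not exclude this, since every tube could retain a similar amount.

I recommended repeating the preparation, because the ethanol had already mixed everything together. This layer order is known from only one plasma system, so she should first spin a canine pilot and find the viscous band. If it lies in the middle, she should decant, lower a microsyringe to the bottom of the tube, and slowly draw out the underlying liquid. Only then should she measure the surfactant and add ethanol.

Her theoretical concentration factor is plasma volume divided by isolated surfactant volume, with the ethanol dilution applied afterward. She could also try 10% salt, where two layers are expected and pouring should be enough.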